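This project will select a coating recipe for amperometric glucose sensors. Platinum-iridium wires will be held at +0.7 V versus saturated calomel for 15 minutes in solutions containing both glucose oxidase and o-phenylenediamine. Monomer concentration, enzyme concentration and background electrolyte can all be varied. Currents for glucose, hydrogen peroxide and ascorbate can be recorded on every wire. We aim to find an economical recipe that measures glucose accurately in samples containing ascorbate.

The primary outcome will be ascorbate current divided by glucose current, at 1 mM each or at the intended sample concentrations. Blocking alone is unsuitable because a film can seal while capturing almost no active enzyme. Dilute monomer may cost well over nine tenths of the glucose signal without any visible change in the barrier. A higher enzyme-to-monomer ratio does not ensure better loading.

Recipes will be prepared in the following order, on several wires each.

1. The reference will contain 300 mM monomer, which is near saturation, and 5 mg/mL enzyme in phosphate-buffered saline.
2. The first economy will be 1 mg/mL enzyme, which is expected to preserve sensitivity.
3. Distilled water will be tried in place of buffer. Sealing should take minutes instead of seconds, but interference may be lower.
4. Monomer will be reduced only in steps, each accompanied by 300 mM controls.

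Every wire will undergo the same analysis.

1. We will calibrate glucose toward saturation, fit J = Jmax/(1 + KM/[glucose]), and estimate sensitivity as Jmax/KM. A low Jmax will suggest scarce active enzyme, and a high KM will suggest restricted access.
2. We will divide the glucose slope by the peroxide slope, taking about 2% as a guide. A low ratio with a normal peroxide response will point to the enzyme.
3. We will divide coated by bare current at 1 mM ascorbate, expecting 0.1–0.3%. Lower concentrations will also be tested, since rankings can reverse.
4. We will select the recipe with the lowest primary outcome. Decay of the polymerization current will play no part in selection.

Evidence for the monomer effect is narrow, and other laboratories' findings vary, including in direction. Our concurrent controls will check whether it holds in our format. We will assume no minimum adequate concentration, and storage stability will require separate testing.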